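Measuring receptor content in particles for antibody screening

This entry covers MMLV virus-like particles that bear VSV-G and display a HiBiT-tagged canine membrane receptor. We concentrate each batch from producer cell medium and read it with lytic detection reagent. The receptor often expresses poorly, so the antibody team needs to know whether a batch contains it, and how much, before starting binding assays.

1. Prepare about three independent batches with untagged receptor, processed identically alongside the tagged batch. This is the crucial control, because particles themselves can generate signal that buffer and untransfected medium miss. For a scarce receptor, it may be the entire reading.
2. Run a p30 ELISA on each batch, so that particle input is known independently of HiBiT.
3. Assay neat, tenfold and hundredfold dilutions on a shared plate with buffer and standards to find the linear range. Linearity alone does not prove specificity.
4. Deduct buffer, then compute S = T − U × (Pt/Pu). This scales the untagged reading U from its input Pu to the tagged input Pt before removing it from the tagged reading T.
5. Quantify S against the standards only when it exceeds three standard deviations among untagged batches at that input. Record anything less as "undetected above particle background", since batch variation could explain it.
6. Check marginal positives with a receptor immunoblot, which does not depend on luciferase complementation.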